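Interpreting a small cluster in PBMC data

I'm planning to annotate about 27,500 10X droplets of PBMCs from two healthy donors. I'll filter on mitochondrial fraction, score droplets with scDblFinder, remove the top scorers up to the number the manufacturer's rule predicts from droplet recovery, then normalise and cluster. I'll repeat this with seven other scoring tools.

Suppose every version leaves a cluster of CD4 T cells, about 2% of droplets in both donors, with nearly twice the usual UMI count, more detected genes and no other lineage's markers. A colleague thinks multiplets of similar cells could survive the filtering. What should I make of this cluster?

I would first ask what these tools can see. Most recognise doublets by their resemblance to mixtures of different expression profiles. Two CD4 T cells together look much like one after normalisation, so they score low, and a fixed removal quota is spent mainly on mixed-lineage doublets. Agreement among eight tools offers little reassurance when they largely share that weakness.

Would there be enough such doublets? At roughly 0.8% per thousand recovered droplets, I get about 11% multiplets for two standard lanes, or 22% for one. If CD4 T cells make up roughly 35% of cells, about 12% of doublets will contain two of them. That is roughly 1.3% to 2.7% of all droplets, which matches your cluster. Doubled counts, extra genes and recurrence in both donors also fit, and depth can still influence clustering after normalisation.

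Could these instead be activated or cycling cells, which contain more RNA? They could, but I would expect a distinct program involving genes such as MKI67, CD38 or HLA-DRA, and you describe only greater depth.

I think your colleague is right, and I would label the cluster as probable CD4–CD4 doublets and exclude it from claims about new cell states. To check, downsample its counts and see whether it merges with ordinary CD4 cells. If the donors were pooled equally, about half of its droplets should show both genotypes. If you have TCR data, frequent pairs of productive beta chains would also confirm it.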